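Dear student,

Tagged at its C-terminus, the bacterial shell protein CcmK4 runs as several bands, probably because proteases cut it. Tag its partner CcmK3 at that end too, and they seem barely to associate. Move CcmK4's tag to the other end and the association shows clearly. A choice made purely for detection can thus govern how much binding we see, which brings me to your project.

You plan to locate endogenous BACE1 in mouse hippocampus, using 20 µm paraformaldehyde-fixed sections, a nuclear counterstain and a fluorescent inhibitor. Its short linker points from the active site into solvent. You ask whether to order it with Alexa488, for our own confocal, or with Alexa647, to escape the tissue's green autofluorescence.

You too are choosing a detection handle for something whose job is to bind. Anything that large, held that close, can hinder existing contacts or supply new ones. Read your inhibitor as CcmK4, the dye as its tag and BACE1 as its partner. A poor choice would give faint sections, which you might take for scarce enzyme. The remedy differs, however. Your attachment point is already sensible, so what needs choosing is the dye itself.

On one BACE1 inhibitor with such a linker, Alexa488 yields a probe more than a hundred times as potent as Alexa647 does, possibly through differences in shape and charge. The green probe stains fixed cells and brain sections. The far-red one manages neither, although it stains live overexpressing cells. Low background cannot compensate for that.

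Order Alexa488. Since the ranking may not hold for every inhibitor, measure its potency alongside the parent. Then titrate it on your actual sections, and check that staining vanishes in knockout tissue and after preincubation with about 2 µM unlabelled inhibitor.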